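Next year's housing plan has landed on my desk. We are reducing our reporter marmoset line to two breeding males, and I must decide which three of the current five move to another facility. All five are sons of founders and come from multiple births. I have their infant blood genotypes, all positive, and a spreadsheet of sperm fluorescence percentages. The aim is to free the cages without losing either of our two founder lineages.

Keeping a lineage means keeping a true carrier, and nothing in this spreadsheet proves I have one. Blood can carry a littermate's transgene through prenatal stem cell exchange. Even well-gated sperm can be about one-third fluorescent in a non-carrier whose sperm DNA is negative. Support for that is too limited to set a threshold, so simply keeping the brightest males could cost us a lineage.

Before booking transport, I need two PCRs per male. One uses sperm DNA, alongside known positives and negatives. The other uses cultured skin fibroblasts, depleted of blood cells by freezing, thawing and at least five days of regrowth, with a host gene as control. Cultures from females with male littermates should come out SRY-negative after that treatment. Weak or mismatched results will need purified sperm.

I will keep one double-positive male per lineage and expect no transmission from double negatives. With n inherited, unlinked, hemizygous insertions, I can plan cages for a carrier fraction of 1 − 0.5^n, then check it using the infants' depleted fibroblasts.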